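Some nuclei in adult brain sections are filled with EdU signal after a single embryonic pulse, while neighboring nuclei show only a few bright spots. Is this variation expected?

Yes, that's expected after a single pulse, and it doesn't suggest a staining problem. The main reason is dilution. A cell that took up EdU in its last S phase and then stopped dividing keeps a strong signal throughout the nucleus. If it kept dividing, the label roughly halved each time, and because whole labeled chromosomes are parceled out between daughters, it ends up as a few bright patches rather than an even, faint glow.

Timing within S phase also contributes. EdU is available for only an hour or so after injection, so it marks whatever DNA was being copied then. Early S phase gives widespread, fine labeling, whereas late S phase labels heterochromatin, which forms a few prominent clumps in mouse nuclei. Spots that coincide with the DAPI-bright chromocenters suggest late S labeling, so a spotty nucleus wasn't necessarily born later.

For birthdating, the usual approach is to count heavily labeled nuclei as born around the time of injection, using a cutoff such as signal over at least half of the nuclear area. Score the spotty ones separately, keep the reaction and imaging settings constant, and check that your conclusion survives a somewhat stricter or looser cutoff. Set the exposure so the brightest nuclei aren't saturated, and use z-stacks, since a single plane through the edge of a nucleus can mislead. Adding NeuN helps exclude glia, which usually divide further and carry diluted label.

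The one artifact worth excluding in adult brain is lipofuscin, which also forms bright dots. It sits in the cytoplasm, fluoresces in several channels, and appears in sections processed without the azide. If your spots are inside the nucleus and confined to the EdU channel, go ahead and count. Should you need sharper birthdates in a future cohort, give BrdU about half a day to a day later and count EdU-positive, BrdU-negative cells, using an antibody that doesn't cross-react with EdU, such as clone MoBU-1.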